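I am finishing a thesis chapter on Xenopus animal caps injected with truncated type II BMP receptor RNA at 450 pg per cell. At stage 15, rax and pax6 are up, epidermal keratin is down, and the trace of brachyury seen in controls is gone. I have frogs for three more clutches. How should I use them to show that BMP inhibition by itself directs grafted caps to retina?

Spend them on establishing whether Smad2 is still active. Losing brachyury hints that it is not. Your construct can inhibit Activin/Nodal signaling even when BMP blockade is incomplete, and inhibiting both improves retina formation, so more grafts at 450 pg cannot settle the question.

In each clutch, inject 0, 30, 60, 125, 250 and 450 pg per cell, and include caps treated with 100 µM SB431542. At stage 15, blot 20–75 µg of protein, protected with phosphatase inhibitors, for phospho-Smad1/5/8, phospho-Smad2, both totals and a loading control. Express each phospho/loading ratio as a fraction of its sibling control.

Reject every dose that pushes phospho-Smad2 below normal control scatter, then take the best BMP inhibition remaining. Graft control, receptor, SB431542 and combined groups. You may find no acceptable dose, in which case change inhibitors or write the chapter around dual inhibition.

Other groups' results conflict, so confirm the overlap yourself. Keep your claim to frog caps, too. Maintained dual inhibition can suppress eye-field genes in adherent human embryonic stem cells, so making retina elsewhere calls for comparing cultures with and without Activin/Nodal inhibition.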